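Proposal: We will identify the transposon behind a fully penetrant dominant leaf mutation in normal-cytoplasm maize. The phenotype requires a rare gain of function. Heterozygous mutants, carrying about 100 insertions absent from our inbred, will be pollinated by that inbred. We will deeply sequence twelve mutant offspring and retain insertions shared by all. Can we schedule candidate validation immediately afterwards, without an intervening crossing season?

Review: Twelve plants may sound few, but an unlinked heterozygous insertion reaches all twelve only about once in 4,000 tries, so chance survivors among 100 are unlikely.

I did consider the requirement for complete agreement, which misleads when other causes readily produce the selected trait. In CMS-S maize, mutations at many loci restore pollen and each cross selects for them, so fertile descendants sometimes lack the insertion being cloned.

Those conditions do not hold here. Pollen works without any restorer in normal cytoplasm, the mutation passes through the ear, and new mutations will rarely imitate this leaf. Affected offspring can be expected to carry their mother's allele. Keep the twelve-of-twelve filter and proceed directly to validating the shortlist.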